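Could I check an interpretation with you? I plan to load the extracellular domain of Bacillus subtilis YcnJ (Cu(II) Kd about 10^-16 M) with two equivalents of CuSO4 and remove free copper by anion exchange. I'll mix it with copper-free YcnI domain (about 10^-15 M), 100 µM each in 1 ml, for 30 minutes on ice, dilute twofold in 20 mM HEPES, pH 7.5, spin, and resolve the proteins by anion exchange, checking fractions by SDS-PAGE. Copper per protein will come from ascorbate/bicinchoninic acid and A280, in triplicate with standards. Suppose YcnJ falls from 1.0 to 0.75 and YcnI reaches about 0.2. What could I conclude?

YcnJ loses 0.25 equivalents and YcnI gains 0.2, so about 95% of the copper is accounted for. Could YcnJ simply be shedding copper during handling? With a Kd of 10^-16 M, even a diffusion-limited on-rate implies a spontaneous off-rate of roughly 10^-7 per second, which means a half-life of months. HEPES is a poor competitor, and twofold dilution leaves the protein more than eleven orders of magnitude above its Kd. Besides, copper lost to the buffer or column wouldn't appear in the YcnI fractions, and your gels will confirm that those are free of YcnJ. Handling loss can't explain this result.

Is the amount sensible? With equal protein concentrations and a tenfold affinity difference, the transferred fraction x satisfies x²/(1−x)² = 0.1, giving about 0.24. That matches your numbers well, and the missing 0.05 is within ordinary assay error.

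You could conclude that YcnJ transfers about a fifth to a quarter of its Cu(II) to YcnI in vitro, with YcnJ retaining most of it, as their relative affinities predict.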